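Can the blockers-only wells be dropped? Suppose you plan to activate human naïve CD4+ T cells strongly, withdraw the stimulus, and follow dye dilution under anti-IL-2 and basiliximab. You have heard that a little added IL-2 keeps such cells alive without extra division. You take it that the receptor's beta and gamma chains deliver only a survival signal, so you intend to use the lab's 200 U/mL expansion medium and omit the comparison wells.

1. Add 31.6 U/mL IL-2 with both blockers. After 42 hours of strong activation, this dose improves survival without detectably extending division.
2. Don't assume 200 U/mL behaves likewise. Beta/gamma signaling is only one possible explanation. Survival might instead need just the little signal leaking through incompletely blocked CD25, in which case more IL-2 could drive division.
3. Keep the blockers-only wells, because they reveal extra division. Divide generation i's absolute live count by 2^i to get C_i, then compare mean division number, Σ(i × C_i)/ΣC_i.
4. If the means match, proceed. If division rises, try less IL-2 first.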